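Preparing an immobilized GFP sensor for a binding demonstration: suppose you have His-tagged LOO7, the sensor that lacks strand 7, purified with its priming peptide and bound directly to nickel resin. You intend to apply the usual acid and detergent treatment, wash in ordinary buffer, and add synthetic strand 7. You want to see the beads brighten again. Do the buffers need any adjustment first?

The standard acid and detergent treatment at ordinary salt has a known weakness, which appears when LOO8 is fused into Ultrabithorax (Ubx) fibers. Stripped and washed at 0.3–0.5 M NaCl, those fibers show no significant recovery with fresh peptide, conceivably because the open sensor adheres to its scaffold. They need 1.0–1.25 M NaCl during stripping and washing.

Your sensor is LOO7 on nickel resin, with no Ubx present. In this arrangement the usual treatment works, and fresh peptide restores fluorescence.

Record the starting brightness, strip by your normal procedure, and wash until the beads are back at the pH of the binding buffer. Residual acid dims GFP and would spoil the reading. Divide the resin into equal portions, adding strand 7 to one and buffer alone to the other. After your normal incubation, image both at the same settings. The difference is the recovery due to peptide.

Leave the buffers as they are and run the demonstration with the standard treatment.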